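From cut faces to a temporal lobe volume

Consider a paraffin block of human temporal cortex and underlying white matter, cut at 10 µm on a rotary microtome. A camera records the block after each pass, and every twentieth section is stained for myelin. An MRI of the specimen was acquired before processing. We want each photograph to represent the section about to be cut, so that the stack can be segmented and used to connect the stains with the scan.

Each pixel collects three contributions:

I = S + T + B.

Here S is mirror reflection from the face, T is light returned by tissue at the face, and B comes from buried tissue. Viewed face-on, translucent wax makes B substantial.

To favor the surface, use Brewster's angle, θ = arctan(n), about 57° from normal for wax of refractive index n. The reflection there is s-polarized. Place a broad, uniform source and the camera on opposite sides at θ, with the block's long axis horizontal and a polarizer passing s.

Now B is negligible by comparison, but anatomy is faint and knife marks dominate. The likely explanation is that S mostly records the wax finish and overwhelms T too. Mirror reflection falls quickly with misalignment, whereas scattered light changes slowly. A small offset should thus reveal T, while a large one lets B matter again. This mechanism is unconfirmed and the evidence is qualitative, so the offset must be found by inspection.

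Expose gray and white matter, hold the camera and polarizer still, and raise the lamp a few degrees, aiming it down at the block. Compare several heights on one face. Lock the one with the clearest anatomy and negligible buried detail. Tolerate leftover stripes, since erasing them optically brings back B. Changing the mixture can also reverse gray/white brightness, so assign intensity rules from anatomy afterward.

The remaining steps follow from the acquisition. Oblique viewing compresses one axis by cos θ, so use a telecentric lens and an affine correction from a grid in the cutting plane. The block travels along one line, so align by translation along that line alone. Knife marks are parallel, so try both neighbor-based column normalization and masking their Fourier band outside the center, each with median filtering, and retain the cleaner result.

Residual B appears as depth smearing in orthogonal views. Check for it, verify boundaries against the myelin stains, register MRI to the stack in 3D, and match sections in 2D.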